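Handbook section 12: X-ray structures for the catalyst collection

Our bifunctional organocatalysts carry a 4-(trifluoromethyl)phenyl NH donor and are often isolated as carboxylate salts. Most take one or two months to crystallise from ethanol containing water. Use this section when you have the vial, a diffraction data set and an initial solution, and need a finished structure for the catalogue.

1. Record an accurate negative electrospray mass of the mother liquor, because CF₃ can become COOH under these conditions. Conversion removes 23.998 Da. Its frequency is unknown, so check each batch.
2. Measure washed crystals too, since their composition may differ.
3. Calculate a difference map without the fluorines, because restraints can hide wrong atoms. Carboxyl shows two peaks 123° apart around a planar carbon. CF₃ shows three peaks 106° apart, or a ring.
4. Model rotational disorder only after confirming fluorine. Otherwise, refine the oxygens indicated and catalogue a different compound.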